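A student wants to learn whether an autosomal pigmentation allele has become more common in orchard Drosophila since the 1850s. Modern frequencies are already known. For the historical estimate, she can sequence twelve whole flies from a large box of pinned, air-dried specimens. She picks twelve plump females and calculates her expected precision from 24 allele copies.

The telling detail is that she chose only large flies.

**Why might her precision disappoint?** Preservation apparently outweighs mass, and females may rot longer before drying. If a third to half give weak genomes, counted as one allele each, she gets at most 18 to 20 copies.

**What should she change?** She should choose males, since 1 mg can suffice even at this age, and save spare sequencing mainly for any females.

**Is the advantage certain?** No, findings vary between laboratories. She should first compare both sexes from her box with shallow sequencing.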